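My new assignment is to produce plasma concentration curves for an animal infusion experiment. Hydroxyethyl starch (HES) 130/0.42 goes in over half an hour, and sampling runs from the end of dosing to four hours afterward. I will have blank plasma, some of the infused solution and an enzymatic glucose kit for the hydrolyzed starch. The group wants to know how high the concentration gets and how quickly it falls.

What must be true for the bag to serve as my calibrator? The kit misses hydroxyethylated glucose, so circulating starch would have to keep its original degree of substitution, DS. I am tempted to grant that for the earliest tube. But that tube follows thirty minutes of cleavage and elimination, by which time most of the increase in DS has occurred.

So I need a total-glucose measurement too. After hot alkali digestion, ethanol precipitation, acid hydrolysis and neutralization, I will assay every sample and infusate standard with both the kit and o-toluidine. The o-toluidine values make the curve, including its top. They should exceed the kit's by about 15–30% at both ends of the sampling window.

My agreement control will be infusate in ice-cold blank plasma, worked up at once. I must never force the assays together at the first time point.

From unsubstituted glucose U and total glucose T, I get DS = 1 − U/T, and I will test the bag-to-first-sample change separately from subsequent drift. My expected range rests on limited pig evidence, so it cannot replace measuring.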